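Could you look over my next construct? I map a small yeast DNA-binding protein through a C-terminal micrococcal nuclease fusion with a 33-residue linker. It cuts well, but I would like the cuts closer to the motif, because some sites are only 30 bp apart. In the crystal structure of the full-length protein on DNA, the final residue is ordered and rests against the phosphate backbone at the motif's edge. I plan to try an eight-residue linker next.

Go ahead and build the eight-residue fusion. Shortening tends to disappoint when another domain holds the tagged end away from DNA, so that the nuclease may not reach, or when a long flexible tail supplies most of the slack. Your structure shows neither, since the last residue is fixed against the backbone. Your linker is therefore the main source of slack, and trimming it is reasonable. Confirm calcium-dependent cutting as usual, then compare profiles at isolated motifs with your existing strain to see whether the cuts actually move closer.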